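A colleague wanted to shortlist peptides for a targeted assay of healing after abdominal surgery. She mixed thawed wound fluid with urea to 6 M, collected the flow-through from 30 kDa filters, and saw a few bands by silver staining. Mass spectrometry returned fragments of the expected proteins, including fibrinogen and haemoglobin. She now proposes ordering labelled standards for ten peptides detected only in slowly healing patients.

The order should wait, because the shortlist comes from an extraction that understates peptide richness. Urea-only filtrates give few bands and fewer identifications than those prepared with RapiGest or trifluoroacetic acid. Finding the expected proteins offers little reassurance, since a protein stays on the list even when many of its fragments are lost.

She should return to one original fluid and compare urea alone, urea with 0.05% RapiGest, and urea with 0.1% trifluoroacetic acid, at final concentrations. Each tube needs 100 µL of fluid, 300 µL of fresh 8 M urea in 10 mM Tris at pH 7.4, and 30 minutes at room temperature before filtration. Additional bands would show that extraction restricted her candidate pool. The advantage has not been widely tested, so this check also establishes its size for her samples.

She should then rebuild the shortlist using the buffer that yields the most unique peptides. Even duplicates can disagree on a large share of identifications, so claiming absence in normally healing patients requires repeated preparations and injections.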